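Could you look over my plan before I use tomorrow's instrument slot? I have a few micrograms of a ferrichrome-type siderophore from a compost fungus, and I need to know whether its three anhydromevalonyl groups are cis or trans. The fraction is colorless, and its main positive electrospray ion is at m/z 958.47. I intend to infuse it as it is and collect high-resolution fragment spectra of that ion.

An ion at m/z 958.47 arises when desferrirubin or desferrirhodin picks up a proton. These isomers become hard to distinguish when they carry iron, which shifts the precursor to 1011.38 and makes their fragment spectra similar. Yours is already the free ligand, so go ahead as planned.

Start near 35% normalized collision energy in the trap, then vary it. Read a prominent 828.399, from loss of hydroxyornithine (130.074 Da) with every acyl group kept, as trans. Read a spectrum dominated by successive acyl losses, at 846.42, 734.37 and 622.32, as cis.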